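A hasty reader would blame a fading brain-slice recording on a fragile voltage indicator. Yet Archon1, known for stability under lasers, is only weakly excited by lamps, and a tissue average collects everything that glows. The fading may belong to the tissue itself.

Mouse inner ears offer a companion case. After a week or two in the clearing solvent dibenzyl ether, one pigmented tissue develops fluorescence, for unknown reasons, that can pass for antibody staining. In both settings, the detector cannot tell label from specimen.

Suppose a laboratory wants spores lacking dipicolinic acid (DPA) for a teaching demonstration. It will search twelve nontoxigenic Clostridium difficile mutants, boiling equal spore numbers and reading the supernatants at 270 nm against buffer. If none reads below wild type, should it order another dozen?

This search also trusts a total signal to represent one ingredient, and other ingredients can fill the gap when that one is missing. Here the unwanted contribution comes from other compounds that absorb ultraviolet light. It pushes readings up, so the desired mutant could already be among the rejects.

Retest the first twelve. Nearly DPA-free spores can give high absorbance before boiling and change little afterward. Split every preparation into equal portions, boil one for an hour, keep the other at 37°C, and subtract the unboiled supernatant's reading from the boiled one's. A small difference marks a candidate, although leaked DPA could look the same. Settle it with terbium, which fluoresces on binding DPA: true absence leaves both supernatants with almost no signal, while deliberately added DPA is still detected.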